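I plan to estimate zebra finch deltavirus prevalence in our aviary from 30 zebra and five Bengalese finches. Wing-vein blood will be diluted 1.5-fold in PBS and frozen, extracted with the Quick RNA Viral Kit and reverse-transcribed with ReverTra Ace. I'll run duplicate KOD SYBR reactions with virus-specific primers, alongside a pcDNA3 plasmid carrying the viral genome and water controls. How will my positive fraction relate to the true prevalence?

Your plasmid is a perfect template as well as a control, so a trace could make an uninfected bird positive, and one such bird adds about three percentage points. However, contaminated reagents should show in the water wells, and stray droplets rarely hit both duplicates. Contamination during extraction could escape both checks, but is unlikely if the plasmid stays away from that bench. An extraction blank and a no-RT repeat of positives would cover it.

The blood itself deserves more thought. PBS provides no RNase protection, freezing ruptures cells, and nucleated finch erythrocytes release abundant DNA that can overload a column. Heparin, if your capillaries contain it, can also carry through and inhibit the enzymes. Clean plasmid would amplify regardless. Still, losing a well-infected bird would take a loss of orders of magnitude, which is unlikely with small inputs, EDTA or no anticoagulant, and thawing in the kit's protective reagent. Weak positives are the ones at risk, and amplifying a host transcript would expose failed extracts.

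I would expect your positive fraction to be a fair estimate of the proportion of birds with viral RNA currently in their blood, with no substantial inflation from the plasmid. It may fall somewhat below total infection prevalence if some birds have very low loads or virus confined to tissues. Go ahead, check melt curves, and report the species separately. Sample size is the main limit: even zero positives among 30 zebra finches would allow a prevalence of roughly 10%.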